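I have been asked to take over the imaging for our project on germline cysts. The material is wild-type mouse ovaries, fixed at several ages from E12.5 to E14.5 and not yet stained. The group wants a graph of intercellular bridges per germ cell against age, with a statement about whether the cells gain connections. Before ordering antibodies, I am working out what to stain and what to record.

A bridge exists before it accumulates TEX14. Only about half of RacGAP-positive bridges carry TEX14 at E12.5, whereas about nine in ten do at E14.5. If I counted the standard marker, my graph could nearly double while connectivity stayed level. Demanding both markers would lose the same young bridges, so RacGAP alone must decide what I count.

First, I will co-stain RacGAP, TEX14 and a germ-cell marker, adding a membrane marker if possible. Bridges are about 1 µm across, so my z-steps will be 0.5 µm or less.

Next, with TEX14 switched off, I will mark every RacGAP ring, or bar seen edge-on, that joins two germ cells. Ordinary midbodies and remnants also stain, so each position needs confirming in three dimensions.

Only then will I turn TEX14 on and grade each bridge as absent, partial or complete. Partial counts as positive, since early TEX14 appears as patches on the inner layer of the ring. Nearly every TEX14 bridge should also show RacGAP. If many do not, I need to check my staining.

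For each ovary, I will tally bridges (B), their TEX14-positive subset (T) and germ cells (N) within one volume. The graph gets B/N. Connections per cell are 2B/N, because each bridge serves two cells, and T/B goes in a separate panel as maturity. Since T/N = (B/N) × (T/B), a TEX14 count would blend the two panels together.

The expected fractions rest on limited evidence and may shift with antibodies and staging, so I will measure T/B at every age. My report should also say that staining cannot prove a RacGAP-only ring is open or will last. If the group wants cyst sizes, we will need sparse lineage labeling, because cysts fragment as well as grow.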